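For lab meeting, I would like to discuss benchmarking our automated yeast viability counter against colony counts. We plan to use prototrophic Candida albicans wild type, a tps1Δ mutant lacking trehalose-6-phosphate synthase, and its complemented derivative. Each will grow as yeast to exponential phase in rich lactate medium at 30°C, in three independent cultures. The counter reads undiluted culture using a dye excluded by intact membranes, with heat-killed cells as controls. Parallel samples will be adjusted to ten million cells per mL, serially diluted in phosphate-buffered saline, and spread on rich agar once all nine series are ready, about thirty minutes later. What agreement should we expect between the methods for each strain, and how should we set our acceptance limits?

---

The easy prediction is that healthy exponential cultures will be nearly all dye-negative and give about one colony per counted unit in every strain. That assumes a cell alive at the counter is still able to grow after plating. Notice, though, that only the plated sample gets diluted into buffer, starved for half an hour and moved onto a new medium.

Suppose that journey kills the mutant. Tps1 supplies trehalose, which protects stressed cells, and trehalose-6-phosphate, which restrains entry of sugar into glycolysis. Cells abruptly deprived of nutrients at low density might die without that protection. Alternatively, if your rich agar contains glucose, lactate-grown mutants could phosphorylate it faster than they can use it and drain their ATP. Either way the counter would be right about the culture, yet appear to overcount. Complementation would restore agreement without telling us which method was at fault, and heat-killed controls would miss the problem entirely.

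How strong is that account? As I know these organisms, glucose is disastrous for Saccharomyces tps1 mutants, whereas the Candida mutant can grow on it at 30°C. That weakens the agar explanation, although growth does not guarantee that every cell survives the switch. Thirty minutes in saline is ordinarily harmless, but that expectation comes from stress-competent strains. Clumping could also lower colony counts, but yeast-form growth makes it a weaker candidate for a large strain-specific gap.

I expect wild type and the complemented strain to agree with the counter within roughly 20 percent, since counting 200 colonies alone carries about 7 percent sampling error. For the mutant, a colony shortfall is a serious risk whose size I cannot predict, so its plates cannot yet serve as the standard.

Set provisional limits from paired log ratios in the wild type and complemented cultures. Before applying them to the mutant, split each of its cultures between your planned procedure and immediate dilution in warm lactate medium onto lactate agar. If the gentler route recovers more colonies, use it as the reference for all strains and keep the same limits.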